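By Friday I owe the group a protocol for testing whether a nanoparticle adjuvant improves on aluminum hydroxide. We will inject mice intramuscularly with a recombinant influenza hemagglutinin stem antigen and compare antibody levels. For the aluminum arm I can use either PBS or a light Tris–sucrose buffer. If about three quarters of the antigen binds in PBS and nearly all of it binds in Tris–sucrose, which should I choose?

A quick choice based on binding would exaggerate any nanoparticle advantage. On alum, this antigen raises higher mouse titers in PBS, with only 70–80% adsorbed, than in NaCl-free Tris–sucrose. Adding 140 mM NaCl to Tris–sucrose also improves titers, possibly through particle aggregation or corrected tonicity, while keeping adsorption above 90%. PBS is therefore acceptable, but I can have both salt and high binding. I will specify 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8 after mixing with the gel, and judge potency by the antibody response.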